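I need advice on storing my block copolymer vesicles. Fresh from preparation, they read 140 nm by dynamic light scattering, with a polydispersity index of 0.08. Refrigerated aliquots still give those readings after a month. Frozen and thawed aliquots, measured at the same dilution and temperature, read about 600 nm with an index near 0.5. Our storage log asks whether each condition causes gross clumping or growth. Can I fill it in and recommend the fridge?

Your log asks only about gross clumping or growth, which light scattering detects very well. The index becomes treacherous when used to claim a narrow distribution or to rank similar batches by width, and your entry does neither. Here, the strong response to large objects is just what you need. Go ahead and record the z-average, index and measurement conditions for each treatment. Enter substantial aggregation or growth after freezing, and none detected after a month of refrigeration. Recommend the fridge. This decision needs no microscopy or X-ray work.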